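Reticulocyte lysate is meant to supply fresh protein, for example for degradation assays in frog egg extract. I read that its enzymes can also attach phosphates. If a heavy load of these shields the protein, it reaches safety sooner, and the share that can be destroyed is underestimated.

My other reading concerned hydrogenating a nitro group on a morphinan, an opioid-type compound. Over palladium in hydrochloric acid, some of the resulting amine can emerge chlorinated. The mechanism is unknown and the evidence slight, but acetic acid avoids supplying the chlorine.

In both, a supposedly passive medium changes what it carries.

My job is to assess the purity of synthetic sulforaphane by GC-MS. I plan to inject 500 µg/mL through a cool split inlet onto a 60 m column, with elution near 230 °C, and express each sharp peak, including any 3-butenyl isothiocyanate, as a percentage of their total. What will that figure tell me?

I too am trusting the surroundings to leave a sensitive molecule alone. Given enough time and energy, they can convert part of it before it is counted.

The hot column corresponds to the lysate or acid, and 3-butenyl isothiocyanate to the modified product. Sulforaphane's area will shrink, inflating the share of real impurities. Yet a clean batch could still score well, because product formed in transit gives no sharp peak, and I would wrongly conclude that my method was harmless.

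Column decomposition is extensive at this temperature and appears as a broad hump just before sulforaphane. Phosphates can be removed afterwards, but this must be prevented. I'll hold the oven at 150 °C until elution is complete, use a 225 °C inlet at 20:1, and leave the transfer line at 290 °C. Before calculating purity, I'll follow m/z 113 through a reference standard's whole run, requiring no hump and under 1% breakdown.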